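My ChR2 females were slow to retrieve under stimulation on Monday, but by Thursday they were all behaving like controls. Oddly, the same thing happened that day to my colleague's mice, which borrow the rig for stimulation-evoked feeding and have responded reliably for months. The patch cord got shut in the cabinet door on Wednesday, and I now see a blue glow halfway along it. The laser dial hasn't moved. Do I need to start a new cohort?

No, your mice are very probably fine. The door has almost certainly broken the fibre, and the glow is light escaping before it reaches either group's animals.

1. Replace the patch cord, since taping over the glow won't restore transmission.
2. Measure output through the new cord and a spare implant, and set it to your original power. If it's still low, check the connectors, rotary joint and laser coupling.
3. Run one of your colleague's reliable feeders as a positive control, then retest your females, excluding sessions since the accident.

If feeding returns but your effect doesn't, practice may have made retrieval harder to disrupt, so try a larger arena before considering new mice. Measuring power before each session will catch the next break.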